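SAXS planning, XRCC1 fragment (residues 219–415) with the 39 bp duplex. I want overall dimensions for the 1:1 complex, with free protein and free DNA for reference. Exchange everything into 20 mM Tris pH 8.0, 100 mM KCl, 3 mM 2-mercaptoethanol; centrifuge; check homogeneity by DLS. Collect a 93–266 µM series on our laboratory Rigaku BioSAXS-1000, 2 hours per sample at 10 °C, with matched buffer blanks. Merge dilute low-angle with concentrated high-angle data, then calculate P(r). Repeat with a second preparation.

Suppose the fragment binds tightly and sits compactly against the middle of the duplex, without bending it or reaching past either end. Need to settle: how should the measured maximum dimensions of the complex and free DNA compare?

The maximum dimensions should be about the same, roughly 130–140 Å for both the complex and free DNA.

Dmax is the longest distance within the particle. At 3.4 Å per base pair, the duplex is about 133 Å long. The 197-residue fragment is roughly 22 kDa, or about 40 Å across if compact. With it bound at the middle, the distance from its outer edge to either DNA end is only about 90 Å, so the two DNA ends still set Dmax.

Radiation damage over two hours could change this if it produced aggregates, which would add a long tail to P(r). However, a laboratory source delivers several orders of magnitude less flux than a synchrotron beamline, so the long exposure still amounts to a modest dose. Tris and 2-mercaptoethanol scavenge radicals, and the samples are held at 10 °C. Damage sufficient to shift Dmax is unlikely, and the exposure can stay as planned.

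Binding should show up instead as a higher I(0) at equal molar concentration and as extra weight in P(r) at intermediate distances, roughly 30–70 Å, from protein–DNA pairs. Rg may even fall slightly, because the added mass is near the centre. The two P(r) curves should differ in shape but reach zero at the same distance, within a rough uncertainty of 5–10 Å.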